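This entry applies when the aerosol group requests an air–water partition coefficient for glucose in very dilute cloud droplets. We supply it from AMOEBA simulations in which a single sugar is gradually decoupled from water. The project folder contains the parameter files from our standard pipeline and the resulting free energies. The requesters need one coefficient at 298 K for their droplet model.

1. Check whether the hydroxyl oxygen quadrupoles were multiplied by 0.6–0.7. This small-alcohol adjustment makes glucose's hydration roughly 4–6 kcal/mol less favorable than the usual reference, shifting the coefficient about a thousandfold or more.
2. If so, restore the full gas-phase values and rerun, because the droplets are dilute. Do not extend this to drying droplets, since full quadrupoles worsen diffusion in concentrated sugar.
3. Calculate the water-to-air concentration ratio as K = exp(−ΔG/RT), using the hydration free energy. Tell the requesters that the experimental reference is itself uncertain, because glucose barely evaporates.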